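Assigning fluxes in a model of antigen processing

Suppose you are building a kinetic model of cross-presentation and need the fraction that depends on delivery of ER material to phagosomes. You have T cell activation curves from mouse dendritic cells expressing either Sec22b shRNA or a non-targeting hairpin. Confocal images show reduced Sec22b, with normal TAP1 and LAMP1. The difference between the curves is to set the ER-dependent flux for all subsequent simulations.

That difference may combine two defects. Sec22b shRNA can nearly eliminate storage endosomes carrying insulin-regulated aminopeptidase (IRAP) and syntaxin 6, while sparing TAP1 and LAMP1. IRAP deficiency by itself hastens phagosome maturation and reduces cross-presentation, even though ER proteins still arrive.

Before fitting, examine this compartment:

1. Co-stain Sec22b with IRAP and with syntaxin 6.
2. Collect unsaturated confocal stacks of at least ten planes, keeping settings identical between conditions.
3. Plot each marker's mean intensity against residual Sec22b, one point per cell. Uneven silencing supplies a dose series.

If both markers stay normal, this explanation is unlikely. If both decline with Sec22b, assigning the entire deficit to ER delivery could inflate the flux by an unknown amount. Constrain delivery separately by measuring calnexin or TAP on isolated phagosomes, ideally including IRAP-knockout cells.

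Evidence for the endosome loss is limited to one hairpin with reported off-target effects, and its contribution to the presentation defect is unproven. Confirm that shRNA-resistant Sec22b restores both endosomes and presentation before calling either Sec22b-dependent.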